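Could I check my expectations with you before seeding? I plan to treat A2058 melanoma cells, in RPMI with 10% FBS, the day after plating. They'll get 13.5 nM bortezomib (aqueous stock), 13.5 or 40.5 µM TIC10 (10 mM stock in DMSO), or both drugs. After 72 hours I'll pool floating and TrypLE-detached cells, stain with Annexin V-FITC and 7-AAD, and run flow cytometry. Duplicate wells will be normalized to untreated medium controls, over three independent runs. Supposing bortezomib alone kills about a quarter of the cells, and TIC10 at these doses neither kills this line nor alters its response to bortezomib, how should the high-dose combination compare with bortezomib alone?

The main thing your combination wells receive besides the drugs is DMSO. Diluting 10 mM TIC10 to 40.5 µM gives about 0.4%, and the lower dose gives about 0.14%, while the bortezomib and medium wells get none. To change your comparison, that solvent would have to kill cells or sensitize them to bortezomib over 72 hours. Appreciable apoptosis in robust cancer lines generally takes around 1 to 2% or more, as a rough guide. At 0.4% in 10% serum, slightly slower growth is possible, but substantial extra death is unlikely. Your TIC10-only wells contain the same solvent, so they would also expose any direct toxicity.

Following the cells onward, those that die round up, expose phosphatidylserine and often detach. Pooling the medium with the TrypLE harvest recovers them, provided you keep any rinse too. Some early casualties will fragment and be lost in the spin or the debris gate, so the measured percentage can understate cumulative death. However, if bortezomib kills in the same way in both arms, that loss should be similar. Slower growth of survivors could raise the dead fraction a little, but a small solvent effect is unlikely to shift it much. At staining, washing away the TrypLE and using calcium-containing binding buffer lets Annexin V bind, and counting both 7-AAD-negative and 7-AAD-positive Annexin-positive cells captures early and late death. Dividing both arms by the same medium control preserves their comparison.

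On your assumptions, the high-dose combination should look essentially the same as bortezomib alone, with about a quarter of the cells dead, or roughly 75% of control viability, within run-to-run scatter. TIC10 alone should sit near the untreated control. Matching DMSO at 0.4% across wells is a cheap refinement, but I would not expect it to change that result, and you can go ahead and seed.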